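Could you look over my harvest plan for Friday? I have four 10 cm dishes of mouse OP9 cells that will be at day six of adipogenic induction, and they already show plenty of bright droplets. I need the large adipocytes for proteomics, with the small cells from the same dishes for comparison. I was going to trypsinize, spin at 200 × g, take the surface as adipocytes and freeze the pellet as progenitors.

Expect your adipocytes in the pellet, which should contain all stages, roughly 7–40 µm, including many cells above 35 µm. Some other cultures yield floating adipocytes, for unknown reasons.

Save an unspun aliquot, spin gently, and inspect the pellet, supernatant and surface before discarding anything. Complete recovery is unproven, so compare counts above 30 µm against that aliquot.

Harvest and wash a floating layer if one appears. Otherwise, separate the resuspended pellet by size, ideally on a deterministic lateral displacement array calibrated with your cells. Conventional sorting can lose about half the large cells even at 10 psi.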